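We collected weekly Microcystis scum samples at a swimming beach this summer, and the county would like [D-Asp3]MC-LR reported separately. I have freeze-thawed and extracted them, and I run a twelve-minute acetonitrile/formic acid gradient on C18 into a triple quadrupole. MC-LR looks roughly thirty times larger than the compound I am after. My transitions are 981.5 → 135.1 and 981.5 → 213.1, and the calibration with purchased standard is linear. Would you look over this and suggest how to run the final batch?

Your signal arises whenever a 981.5 ion breaks into pieces common to many microcystins. Blooms dominated by MC-LR may contain dmAdda isomers, which are short of one Adda backbone methyl yet make those same pieces. Some elute with [D-Asp3]MC-LR, adding to its area while retention and ion ratio look normal. At your proportions, interferents equal to 1% of MC-LR would add about 30%, assuming equal response. Actual levels are uncertain.

For the batch, switch the quantifier to 981.5 → 539.3 and the qualifier to 375.2, since only your target gives both among these isomers. Include 599.4 for confirmation. Watch 553.3, 361.2 and 585.3 as well, because simultaneous peaks there flag dmAdda.

Validate these transitions and their quantitation limits beforehand, extending dwell times if the weaker signals require it. Check that your gradient separates the target from [Dha7]MC-LR, another source of 539.3, using MC-LR as its approximate marker.

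Keep 135.1, and calculate each scum's concentration independently from it, 539.3 and 375.2. Send the county the 539.3 result when 375.2 agrees. Any surplus on 135.1 suggests hidden isomers.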